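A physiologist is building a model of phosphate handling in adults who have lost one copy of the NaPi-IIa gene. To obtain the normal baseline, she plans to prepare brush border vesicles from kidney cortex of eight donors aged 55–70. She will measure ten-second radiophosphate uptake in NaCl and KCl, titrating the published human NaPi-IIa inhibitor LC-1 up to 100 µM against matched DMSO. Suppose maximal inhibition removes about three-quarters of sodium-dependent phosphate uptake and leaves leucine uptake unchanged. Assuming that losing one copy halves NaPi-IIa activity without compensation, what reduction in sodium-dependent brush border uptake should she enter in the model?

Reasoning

What does the simple calculation give? Half of three-quarters is 37.5%. That holds only if everything LC-1 removes is NaPi-IIa activity.

Could the drug be damaging vesicles or collapsing the sodium gradient? Unchanged leucine uptake argues against both. Matched DMSO covers the solvent, and KCl covers sodium-independent uptake. Ten seconds is reasonably near the initial rate. But none of these separates NaPi-IIa from its close relative NaPi-IIc, or from PiT-2.

Is selectivity likely at 100 µM? I do not have reliable potency values for LC-1 against those human transporters. Suppose it half inhibits NaPi-IIa at 1 µM and is thirty times weaker against NaPi-IIc. The top dose would still block about three-quarters of NaPi-IIc. Would the titration reveal that? Only if the potencies were well separated. Similar potencies would give one smooth curve and a convincing plateau.

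Could NaPi-IIa really carry three-quarters anyway? That is about its share in mice, which makes the result tempting. Humans appear to depend more on NaPi-IIc. Losing it causes lasting phosphate wasting and rickets in people, while mice barely notice. Human NaPi-IIa deficiency is often most evident in infancy and can ease with age. I would not assume the mouse share in donors aged 55 to 70.

How much does this matter? If NaPi-IIa carries 30% to 50% of uptake, losing one copy removes 15% to 25%. The simple calculation could overstate the loss about twofold.

I think the inhibited fraction probably includes NaPi-IIc, so she should treat 37.5% as an approximate ceiling. The right entry is half the true NaPi-IIa share, which this experiment does not establish. If she needs a placeholder, I would use 20%, labeled as an uncertain assumption. Before fixing it, she should test LC-1 on human NaPi-IIa and NaPi-IIc expressed separately, and use vesicle inhibition only at a dose that distinguishes them.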